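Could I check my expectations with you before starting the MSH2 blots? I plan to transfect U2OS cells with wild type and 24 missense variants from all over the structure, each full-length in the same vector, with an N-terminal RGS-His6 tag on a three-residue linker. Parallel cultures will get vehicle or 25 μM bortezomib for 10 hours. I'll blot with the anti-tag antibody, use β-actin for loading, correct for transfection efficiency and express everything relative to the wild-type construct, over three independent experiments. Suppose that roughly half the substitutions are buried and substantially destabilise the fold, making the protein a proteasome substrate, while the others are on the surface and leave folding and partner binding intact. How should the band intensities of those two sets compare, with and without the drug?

With vehicle, I'd expect the buried variants to give clearly weaker bands than wild type, and the surface variants to look about like wild type. Bortezomib should raise the buried set substantially and the others only slightly, narrowing the gap.

That follows because synthesis should be similar across constructs, so abundance mostly reflects degradation, and the rapidly degraded proteins gain most when you block it. I wouldn't expect complete rescue in every case, since there are only ten hours to accumulate protein and some misfolded material may become insoluble.

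Could the tag itself be sending these proteins to the proteasome? It's short, sits on a linker, and is identical on wild type and all 24 variants, so any general cost is already in your reference. To create this pattern, it would have to selectively harm buried substitutions scattered throughout the structure, which is hard to imagine for a few terminal residues. I'm comfortable attributing the differences to the mutations. Go ahead, and compare each variant's drug-to-vehicle ratio with wild type's.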